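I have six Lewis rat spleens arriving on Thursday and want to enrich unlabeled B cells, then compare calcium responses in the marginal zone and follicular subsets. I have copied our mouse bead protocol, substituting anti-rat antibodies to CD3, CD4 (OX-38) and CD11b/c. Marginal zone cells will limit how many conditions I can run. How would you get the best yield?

Mouse protocols routinely remove T cells with anti-CD4, but in rats that antibody also labels most marginal zone B cells, nearly half at T-cell intensity. Your beads could capture half or more of the subset you need most while follicular cells pass through.

On Thursday, leave out OX-38 and deplete with CD3 and CD11b/c alone, after confirming that neither stains your subsets. Because the loss is predicted from staining, check it by dividing each subset's output count by its input count. Similar recoveries mean you have avoided selective loss.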